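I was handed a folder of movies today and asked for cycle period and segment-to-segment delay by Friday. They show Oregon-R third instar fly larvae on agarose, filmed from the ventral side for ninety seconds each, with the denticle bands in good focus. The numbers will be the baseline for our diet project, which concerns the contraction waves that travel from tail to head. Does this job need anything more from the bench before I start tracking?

Movies like these come from letting larvae roam, so they mostly contain long runs of forward waves. Cycles become scarce when the target is backward crawling, which seldom lasts beyond two waves. For that, I would leave a filament of dental floss tied around the thorax to induce longer bouts. But tail-to-head waves are forward crawling, which these animals supply unprompted, so there is no reason to tie or refilm them. I will pick straight runs, track the denticle bands, and calculate period and delay as usual.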